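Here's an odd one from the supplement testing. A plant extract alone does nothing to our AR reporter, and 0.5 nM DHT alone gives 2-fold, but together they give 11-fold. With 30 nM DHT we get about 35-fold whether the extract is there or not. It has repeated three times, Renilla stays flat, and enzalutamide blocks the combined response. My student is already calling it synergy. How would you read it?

I'd suspect the extract is making more DHT available, most likely by slowing its breakdown. Many cells rapidly clear DHT by reduction and glucuronidation, and plant compounds can inhibit both. That would boost a low dose, do nothing alone or at saturation, and remain sensitive to enzalutamide. Displacing DHT from serum binding proteins comes next, followed by sensitization of AR itself.

The effect could also be smaller than it looks. Some AR reporters rise so steeply that a little extra DHT, or a weak agonist that is silent alone, gives a large jump. This varies between promoters and labs, so check yours with twofold DHT steps from 0.25 to 8 nM.

The quickest test of mechanism is to run full curves of DHT and R1881, with and without extract. R1881 resists metabolism and binds SHBG poorly, so a leftward shift for DHT alone points to availability. Start R1881 around 1 pM, since saturation would hide an effect.

If only DHT shifts, repeat in serum-free medium, where an effect on serum binding should disappear. To confirm slower clearance, measure DHT in the medium at 0, 6 and 24 hours by LC-MS/MS or with labeled DHT and chromatography, as extracts can interfere with immunoassays. If both ligands shift equally, check AR protein levels and an endogenous target such as FKBP5.

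On a steep curve, simply adding doses can look like synergy, so I'd write "potentiates the response to low-dose DHT" until you know why. Slower androgen clearance would still be a worthwhile finding for a supplement.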